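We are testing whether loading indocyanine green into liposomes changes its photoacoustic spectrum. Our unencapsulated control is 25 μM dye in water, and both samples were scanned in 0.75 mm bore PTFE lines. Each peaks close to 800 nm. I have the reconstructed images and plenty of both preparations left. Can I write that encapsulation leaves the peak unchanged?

Check your control first. Aqueous ICG coats PTFE and probably aggregates, leveling its bands and pushing its peak roughly 20 nm redward. That estimate is tentative and may not apply to liposomes.

Rescan beside water and absorbance-matched copper and nickel sulfate in identical lines. Look for a dye ring among filled sulfate discs. Multiply background-subtracted, whole-tube signals by copper's cuvette absorbance over its signal at each wavelength. If nickel then matches its cuvette spectrum but your ringed control does not, that control cannot represent free dye. Test other tubing before comparing formulations.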